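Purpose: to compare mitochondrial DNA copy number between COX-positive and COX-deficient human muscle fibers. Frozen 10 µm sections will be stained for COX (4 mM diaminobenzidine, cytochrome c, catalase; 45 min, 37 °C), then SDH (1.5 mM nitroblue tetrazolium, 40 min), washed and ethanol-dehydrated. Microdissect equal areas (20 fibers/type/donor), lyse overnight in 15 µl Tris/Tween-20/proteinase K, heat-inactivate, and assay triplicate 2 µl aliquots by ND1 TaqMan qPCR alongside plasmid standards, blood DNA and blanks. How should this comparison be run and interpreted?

A mitochondrial genome in a COX-positive fiber spends 45 minutes beside an enzyme that is driving diaminobenzidine oxidation. Reactive intermediates and insoluble brown polymer accumulate around it. A genome in a deficient fiber sits in the same bath but receives little polymer, and instead becomes surrounded by blue formazan during the SDH step.

The brown deposit survives washing and ethanol. Overnight, proteinase K digests the surrounding protein but not the polymer, and nothing is purified away. The genome therefore reaches the PCR potentially trapped or modified, and accompanied by material that inhibits amplification. This handicap follows exactly the property used to sort the fibers. A delay of just one cycle halves the apparent copy number, comparable to the biological difference being sought, and a delay that large is plausible after heavy staining and crude lysis. Plasmid standards, blood DNA and blanks never encounter the stain, so they can all look perfect.

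Formazan is also deposited unevenly, but it comes from a reduction that does not generate the same reactive polymer. It is the lesser concern, and can be checked by comparing SDH-only and unstained sections.

As written, the assay will probably undercount mtDNA in COX-positive fibers, exaggerating any real proliferation in deficient fibers or concealing depletion. COX/SDH staining should be used only to map the fibers, with equal areas of those same fibers cut from an adjacent unstained or validated SDH-only section. Because deficiency is segmental, staining sections on both sides confirms that the classification holds. Comparing stained and unstained profiles of the same fibers will measure the bias, whereas dilution or a spiked template can reveal inhibition but miss trapped or damaged DNA. Results should be reported from the diaminobenzidine-free material as ND1 copies per sampled area, compared within each donor.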